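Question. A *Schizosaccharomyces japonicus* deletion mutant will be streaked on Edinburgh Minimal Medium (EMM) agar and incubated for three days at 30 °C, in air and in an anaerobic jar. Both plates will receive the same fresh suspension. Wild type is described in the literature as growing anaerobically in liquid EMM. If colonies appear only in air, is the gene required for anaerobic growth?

Model answer. A dead inoculum is excluded, because the same suspension would have formed colonies in air.

The weakness is that the reference result comes from somebody else's experiment. Whenever a control is borrowed, differences between setups can masquerade as effects of the variable under study. Here the deletion could be blamed for a failure that wild type would share.

Wild type can grow at near-aerobic rates in anaerobic liquid EMM at 37 °C, with no sterols added, but not every laboratory reports growth, and the cause is unknown. Similar trouble on agar is plausible, though unproven.

No requirement can yet be claimed. First test wild type in this jar at 30 °C, after an anaerobic preculture in matching medium, on both EMM and yeast extract with supplements (YES), with aerobic duplicates. If it fails only on anaerobic EMM, compare the strains on YES. Implicate the gene only where the parent keeps growing and the mutant does not.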